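Can repeating a test recover what it cannot see? Consider gels that reveal enzymes by the clearing of embedded bacterial walls. A weak enzyme can leave gel after gel blank, probably because tightly linked walls survive a little cutting. Loosening the wall material can bring out a band.

Or consider fly neurons carrying a fluorescent marker of recombination. Inserted in one gene it glows, while in another it stays dark, possibly silenced along with that gene. Counting more brains would not change this. Both tests need something beyond the activity, and miss it consistently when that is lacking.

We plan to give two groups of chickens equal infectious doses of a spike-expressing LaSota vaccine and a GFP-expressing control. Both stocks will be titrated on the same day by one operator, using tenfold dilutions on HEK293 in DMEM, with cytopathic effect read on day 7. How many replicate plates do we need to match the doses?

The comparison assumes that two agents are equally good at producing a secondary sign. If one is poorer, it is undercounted on every repeat.

| Role | Gel | Fly | Titration |
|---|---|---|---|
| Activity | Cutting | Recombination | Infection |
| Extra need | Wall loss | Marker expression | Visible damage |
| Missed case | Weak enzyme | Dark insertion | Vaccine construct |

On HEK293 the GFP vector reads adequately, but the vaccine may round only isolated cells. Its titre would come out low, and its group would receive more virus than the controls, however many plates were averaged.

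Fix visibility first. Titrate both stocks on adherent Vero in serum-free VP-SFM with 1 µg/mL TPCK-trypsin, avoiding DF-1, which may show nothing. Keep the medium identical, and score aggregates and monolayer disruption on days 4 and 7, remembering that the vaccine's aggregates may be smaller. Then start with three plates per stock. With variation near 35% between plates, each mean will have a standard error of about 20%.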